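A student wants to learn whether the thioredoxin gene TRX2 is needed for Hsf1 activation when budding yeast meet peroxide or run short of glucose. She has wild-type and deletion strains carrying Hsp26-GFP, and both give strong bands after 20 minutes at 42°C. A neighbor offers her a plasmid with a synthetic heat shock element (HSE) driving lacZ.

Question 1. Do her heat blots show that she is ready to compare the strains?

No, they show only that the fusion reports heat. Tagged Hsp26 and Btn2 can reveal starvation yet hardly move with peroxide. HSE-lacZ, also strongly heat-inducible, can have the opposite weakness. She needs both types in both backgrounds.

Question 2. Should she accept only responses that the plasmid confirms?

She should not, because starvation could fail on lacZ and peroxide could fail on the blot, leaving nothing to study. A reproducible rise in either is a candidate. She can then test Hsf1 dependence by mutating the responding promoter's HSEs.

Question 3. How should she choose the readout for the mutant?

She should expose each wild-type reporter strain to both stresses at OD600 0.2-0.8, vary dose and time, and divide treated by matched mock signal. Evidence is sparse and differs among labs, so these ratios should guide her. She then scores the deletion with each stress's responsive reporter, using another stress to show that it still functions.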